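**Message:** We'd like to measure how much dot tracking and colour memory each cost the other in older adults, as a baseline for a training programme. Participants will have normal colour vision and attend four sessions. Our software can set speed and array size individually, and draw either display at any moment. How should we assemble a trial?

**Reply:** Age-related trouble seeing the colours is the obvious concern, but your vision requirement covers that.

The open choice that matters is how the two jobs overlap. If one has to wait in mind until another finishes, the waiting job can pay for both, probably because the ongoing one takes precedence.

The tempting sequence of colours, tracking and colour test would leave memory waiting. Your baseline could then understate the tracking cost, leaving training apparently nothing to improve there. I can't say how large that bias would be in older adults.

Tracking placed within retention can look unaffected even after calibration and with no earlier response, so give the tasks a common start and finish. Show colours and target rings together for about 1.2 seconds, piloting that duration in your group. Run the motion with the rings gone and the discs white. Then show both probes at once, and only afterwards name one task at random for the answer.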